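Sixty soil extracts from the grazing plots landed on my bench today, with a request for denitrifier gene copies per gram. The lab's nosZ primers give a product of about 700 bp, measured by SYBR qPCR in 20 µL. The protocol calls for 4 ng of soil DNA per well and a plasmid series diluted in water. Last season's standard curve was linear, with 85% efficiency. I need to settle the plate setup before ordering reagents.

My instinct is to worry about humic inhibitors, and I will test for those separately. But the clean standards could be the weak amplifiers here. Soil wells hold 0.2 ng/µL DNA, while the plasmid wells hold next to nothing. At 700 bp, that can slow the standards enough to overstate soil copies severalfold, and 85% from a dilution series does not exclude it.

I will order salmon sperm DNA and add 1 ng per reaction through the common mix, giving 0.05 ng/µL everywhere, blanks included. I will cut the plasmid too, though linearizing does not replace carrier.

This does not help every mix and has not been widely tested, so my first plate will compare 0, 0.025, 0.05 and 0.1 ng/µL using top and bottom standards and several soils. I will give LinRegPCR the unsubtracted traces, let it set baselines, and fit four to six log-linear cycles per well. Percent efficiency comes from 100 × (10^slope − 1). I will adopt the smallest dose that aligns plasmid with soil, provided blanks remain negative and melts look the same.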